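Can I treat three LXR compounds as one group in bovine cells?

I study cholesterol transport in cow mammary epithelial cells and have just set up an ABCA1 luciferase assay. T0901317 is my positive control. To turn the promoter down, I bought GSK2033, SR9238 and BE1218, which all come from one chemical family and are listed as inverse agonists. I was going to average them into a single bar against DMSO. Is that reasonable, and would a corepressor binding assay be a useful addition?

Best answer: Hold off on averaging, because you may be mixing an activator with two suppressors. In human astrocytoma reporter cells, BE1218 pushes ABCA1 partway up while its two relatives push it down. Small chemical changes alter which coregulators the receptor favours. The evidence is thin and comes from tumour lines, so your bovine cells need their own test.

Run a dilution series of each compound in your usual medium, starting at 1 µM or lower, with DMSO and T0901317 on the plate. Work out 100 × (compound − DMSO)/(T0901317 maximum − DMSO). Anything clearly negative at your chosen dose can join the suppressor group. Anything clearly positive is an inducer, whatever the vial says. If it is within replicate error of zero, leave it unassigned. Check native ABCA1 mRNA and viability too, since dying cells also give less light.

Corepressor data alone could mislead you: SR9238 displaces corepressors just as agonists do, yet lowers transcription. I would spend the money on SRC1 coactivator recruitment by TR-FRET, especially at LXRβ, and use that to back up your cell results.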